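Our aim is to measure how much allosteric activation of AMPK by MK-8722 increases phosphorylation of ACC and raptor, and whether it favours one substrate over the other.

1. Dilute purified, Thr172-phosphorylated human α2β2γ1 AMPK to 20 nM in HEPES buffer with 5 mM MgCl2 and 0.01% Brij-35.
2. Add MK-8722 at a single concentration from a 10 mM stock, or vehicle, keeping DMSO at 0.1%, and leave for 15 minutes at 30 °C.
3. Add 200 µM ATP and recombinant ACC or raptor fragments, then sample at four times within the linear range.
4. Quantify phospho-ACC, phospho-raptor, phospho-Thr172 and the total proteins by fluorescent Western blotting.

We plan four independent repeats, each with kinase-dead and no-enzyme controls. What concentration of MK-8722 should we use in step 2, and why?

With only one concentration, I want the kinase close to fully occupied, so that both substrates meet the same activated enzyme. MK-8722 binds between the α and β subunits, and binds β2 complexes more weakly than β1. I would expect half-maximal activation here at some tens of nanomolar, though the exact value depends on the conditions.

Taking 50 nM as a working figure, a 100 nM dose would occupy only about two thirds of the enzyme, and the 20 nM kinase would itself take up some of the compound. At 1 µM, occupancy is about 95% and that depletion is negligible. At 3 µM it is about 98%. Diluting the stock straight to 0.1% DMSO gives 10 µM, which adds little activation while raising the risk that a hydrophobic compound aggregates.

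I also wonder whether the detergent could soak up the drug. Brij-35 at 0.01% is roughly 80 µM, near the point where micelles form, so some loss is possible. That makes me want a margin above 1 µM. Even if micelles and plastic took two thirds of a 3 µM dose, occupancy would stay near 95%.

Protection of Thr172 from dephosphorylation should not confuse the result, because there is no added phosphatase or upstream kinase, and you blot that site anyway. The kinase-dead control addresses contaminating activity.

What does catch my attention is the speed of step 3. At even one turnover per second, 20 nM kinase makes over 1 µM product per minute. That barely touches the ATP, but could quickly exhaust a few micromolar of fragment. If the better substrate ran low first, its activation would look smaller and mimic a preference for the other.

I would use 3 µM, made by diluting the stock to 3 mM in DMSO and adding it at 1 in 1,000, and I am fairly confident that this is near saturation. My one precaution is to establish the linear range for each substrate with the activator present.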